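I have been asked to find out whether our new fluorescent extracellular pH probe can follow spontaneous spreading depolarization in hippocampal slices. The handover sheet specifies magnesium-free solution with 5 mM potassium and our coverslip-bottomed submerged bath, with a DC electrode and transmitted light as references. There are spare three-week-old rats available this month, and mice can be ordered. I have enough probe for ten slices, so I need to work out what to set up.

Whether this solution produces spreading depolarization (SD) depends largely on the animal and the chamber. The spare rats are tempting, but submerged rat slices mostly give seizure-like events and hardly any SD, even at that age. I could use all the probe without ever testing it.

Mice alone won't solve this. With the slice lying on a coverslip, I should expect about two successes from ten. With solution running underneath too, I can expect about eight. So I'll order mice and fit an insert for two-sided flow.

I'll run 350 μm slices at 32°C and 5–7 mL/min, watching CA3, the usual origin, for sixty minutes. A quiet first half hour is normal. I'll call SD from the reference signals, looking for a drop of roughly 3 mV and a bright front creeping along at 3–4 mm/min. Burst trains with small shifts and simultaneous brightening will go down as seizure-like events.

Those yields are only lightly established, so I'll try a few slices without probe first and use them to set my cutoffs.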